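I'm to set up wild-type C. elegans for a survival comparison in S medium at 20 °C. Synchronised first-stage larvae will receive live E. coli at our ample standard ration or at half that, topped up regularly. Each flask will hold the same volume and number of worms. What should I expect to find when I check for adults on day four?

Unequal crowding is the obvious worry, but the densities are matched.

I am, however, lowering the food supply of something that is growing, and an unseen shortage of one nutrient can shut down a whole process. Erwinia bacteria in yeast paste fail to repel fly larvae on plain agar, probably because yeast alone doesn't feed them well enough. The worm version would be dauer arrest, leaving me without a cohort.

For halving to do that, the starting ration must be near the larval minimum. Heat-killed food can be, probably through nutrient damage, and with it I would delay dilution until adulthood or run a pilot. But my bacteria are alive, and an ample live ration can take something like thirtyfold dilution. Twofold is well within that. I expect adults in both groups, perhaps slightly later on half, and I'll set up the flasks as written.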